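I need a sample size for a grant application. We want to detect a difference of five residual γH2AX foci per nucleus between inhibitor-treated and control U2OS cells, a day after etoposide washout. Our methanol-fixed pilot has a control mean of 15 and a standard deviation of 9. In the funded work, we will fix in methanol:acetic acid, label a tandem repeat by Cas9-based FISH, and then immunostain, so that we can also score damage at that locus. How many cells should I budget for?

Your pilot only predicts the real experiment if you move the immunostaining. Acid applied first removes histones and could reduce both groups to nearly zero foci, which extra cells would not remedy. Applied after both antibodies, it leaves counts roughly intact.

Specify prechilled 100% methanol for 5 minutes at −20°C, PBS washing, 1% BSA, overnight primary at 4°C and an hour of fluorescent secondary at room temperature. Then specify fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, three PBS washes and 37°C FISH. Omit formaldehyde, which probably limits Cas9 access.

You can then use the pilot undiscounted. For 80% power at two-sided 5% significance, n ≈ 16σ²/Δ² = 16 × 81/25, or about 52 cells per group. Treat that as a starting number per replicate, and let variation between cultures determine the number of replicates.

Do not borrow methanol-only thresholds or colocalization estimates, since contrast and overlap can shrink. As this approach has not worked equally well everywhere, budget for a dose series comparing methanol-only counts with counts after acid and after full FISH.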